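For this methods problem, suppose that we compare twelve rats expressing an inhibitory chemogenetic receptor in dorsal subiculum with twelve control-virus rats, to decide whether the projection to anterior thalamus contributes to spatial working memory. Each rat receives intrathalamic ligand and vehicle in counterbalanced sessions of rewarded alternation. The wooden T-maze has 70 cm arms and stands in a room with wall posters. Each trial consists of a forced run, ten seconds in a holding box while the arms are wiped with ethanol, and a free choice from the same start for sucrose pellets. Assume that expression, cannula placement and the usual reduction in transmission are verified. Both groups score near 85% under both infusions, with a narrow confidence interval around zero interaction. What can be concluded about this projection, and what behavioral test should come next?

The tempting conclusion is that the projection plays no part in spatial working memory. Failed manipulation is an unlikely explanation, since expression, placement and reduced transmission are verified, although reduction is not abolition. The narrow interval excludes a large effect hidden by noise, and 85% leaves ample room to fall toward chance. A general effect of the ligand should have appeared in control-virus rats, while serious infusion damage is hard to reconcile with such good scores.

The remaining issue is what the task requires. The posters allow rats to remember a place, but the unchanged start also lets them reverse their last body turn or heading. Ten seconds in a box need not erase either memory.

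The ethanol wipe is meant to remove another solution, yet wood is porous and may retain odors. Wiping could even leave the arms smelling distinct, and it does nothing to their grain or texture. A rat might therefore avoid the arm that it just smelled or felt. None of these strategies has been demonstrated here, but all point to the same correct arm, so losing one could leave accuracy intact.

The supported conclusion is that this degree of inhibition has little effect on alternation at a short delay when all these cues agree. Whether the projection contributes when room location must be remembered remains open.

The next test should use the same rats and counterbalanced infusions in a cross-maze operated as a T. Between forced and choice runs, the maze should be rotated so that different physical arms occupy the goal positions, and the choice should begin unpredictably from the same or the opposite side, with reward always at the unvisited room location. Standard trials should be interleaved with matched delay and handling, and vehicle performance should be clearly above chance before inhibition is tested.

A selective deficit on the altered trials in receptor-expressing rats given ligand is the expected result, with moderate confidence. Another precise null would count much more strongly against a necessary role.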